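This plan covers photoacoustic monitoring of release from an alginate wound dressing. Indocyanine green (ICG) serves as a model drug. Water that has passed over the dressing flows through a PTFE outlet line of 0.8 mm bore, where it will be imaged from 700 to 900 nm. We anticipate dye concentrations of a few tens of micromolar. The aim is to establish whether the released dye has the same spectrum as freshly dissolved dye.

The outlet line must be excluded as a cause before any spectral change is assigned to the dressing. PTFE takes up ICG from water, and the bound dye appears to aggregate. This can move the maximum from 780 to about 800 nm and bring the shorter-wavelength band nearer to it in height. Normalizing to laser energy leaves this change intact.

1. We will prepare fresh aqueous ICG, copper sulfate and nickel sulfate with matched peak absorbances, and measure each in a cuvette. As a guide, about 100 mM copper sulfate has an optical density of 1 per centimeter at 810 nm.
2. These solutions and a water blank will be imaged together in lengths of the outlet tubing under comparable illumination.
3. Cross-sections will be reviewed before anything is averaged, as this is the most telling step. Filled sulfate discs next to an ICG ring will be read as adsorption. If the sulfates are also rings, we will examine detector bandwidth and reconstruction.
4. Each region will enclose the entire tube and its wall, and its background-subtracted mean will be S(λ). A central region would omit bound dye while possibly still collecting blurred wall signal.
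5. We will compute P(λ) = S(λ) × A_copper(λ) / S_copper(λ), with A_copper taken from the cuvette.
6. Calibration will be judged on nickel, because the formula forces copper to agree. If nickel matches its cuvette spectrum and ICG does not, we will investigate the dye and line without altering the wavelength scale.

A ring with a shift will disqualify the line. We will flush it with water and rescan for retained dye, then try other tube materials. These remedies need testing, so a replacement must give a filled image and match the same solution's cuvette spectrum before release measurements start.

No fixed offset will be applied. The 20 nm estimate rests on limited evidence, aggregation is an inference, and other concentrations or plastics may behave differently.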